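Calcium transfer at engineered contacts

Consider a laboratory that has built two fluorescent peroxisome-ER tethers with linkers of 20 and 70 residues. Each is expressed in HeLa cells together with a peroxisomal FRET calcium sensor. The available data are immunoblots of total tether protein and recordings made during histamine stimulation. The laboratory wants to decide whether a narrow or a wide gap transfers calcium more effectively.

The most informative comparison asks how well each construct replaces native contacts. With ACBD5 intact, both may increase uptake even if only one can rescue its loss.

Treat cells with control or ACBD5 siRNA three days before imaging. Two days later, introduce the sensor with either tether or a non-bridging control, making six conditions. Verify knockdown by blotting and detachment by tracking unstimulated peroxisomes. Apply 100 µM histamine without external calcium, allow recovery, and restore 1 mM calcium. Depletion should chiefly weaken the first response. Record baseline, peak and rise in peroxisomes and cytosol, and test whether the tether difference depends on depletion, counting transfections as replicates.

Equal immunoblot bands cannot isolate spacing, because one linker may target poorly while another draws peroxisomes toward the nucleus. Compare cells with overlapping peroxisomal tether intensity and distance from the nucleus. This precaution is unvalidated and the underlying evidence is limited, so pilot it first.

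Crediting gap width requires different gaps by electron microscopy, with similar targeting, position, contact extent and cytosolic responses.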